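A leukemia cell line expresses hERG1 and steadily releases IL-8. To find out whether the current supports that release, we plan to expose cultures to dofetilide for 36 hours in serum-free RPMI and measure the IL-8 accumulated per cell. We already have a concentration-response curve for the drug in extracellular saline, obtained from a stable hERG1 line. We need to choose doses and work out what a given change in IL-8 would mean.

Most people would start with the dose giving 90% block in saline. Consider what that assumes.

In a simple proportional model, let f be the fraction of secretion requiring the current, and b the average fractional block during culture. Then treated secretion / control secretion = 1 − f × b. A ratio near one follows from either small f or small b. The saline curve cannot supply b, because a blocker may lose much of its activity within minutes in medium, serum-free or otherwise.

We must therefore measure block. Prepare doses from the saline value to several tens of times higher in fresh saline, medium incubated for 15 minutes, and medium cultured with cells for 36 hours. Apply each to the stable line, recording tails at −120 mV after 10 seconds at 0 mV. With drug-free medium as a control, calculate block as 1 − (tail with drug / tail without).

Extend the secretion doses to one retaining strong block at 36 hours, adding specificity controls if it is higher. Only then does a null imply small f. Evidence across drugs is too sparse for any standard multiplier to replace this measurement.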